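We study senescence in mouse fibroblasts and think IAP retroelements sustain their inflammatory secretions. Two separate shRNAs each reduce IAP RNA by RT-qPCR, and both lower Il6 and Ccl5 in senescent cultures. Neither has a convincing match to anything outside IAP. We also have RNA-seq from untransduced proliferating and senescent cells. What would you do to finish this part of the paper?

Measure other endogenous retrovirus families in the knockdown cells before naming IAP as the cause. Retroviral double-stranded RNA can stimulate interferon and NF-κB, and those pathways can switch on further retroviral promoters. Removing one source might thus lower families that share no sequence with your hairpins. Having two concordant hairpins argues against off-target silencing, but both would set off this feedback.

Use your RNA-seq to pick about five families that are abundant or induced by senescence, however distant from IAP. MusD, MERVL and endogenous MLV are candidates if expressed. Design primers to conserved regions within each family's sequence clusters, excluding any that amplify IAP. Assay both hairpins separately in proliferating and senescent cells, with controls lacking reverse transcriptase.

Express each result as 2^(−ΔΔCt) against reference genes and a non-targeting hairpin. Count a family as unaffected only when its confidence interval rules out a meaningful decline.

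Should several fall, credit their combined reduction, since IAP may supply little of the stimulatory RNA. The concern rests on sparse human cell evidence with no established mechanism, so your panel must decide whether it applies in mice.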